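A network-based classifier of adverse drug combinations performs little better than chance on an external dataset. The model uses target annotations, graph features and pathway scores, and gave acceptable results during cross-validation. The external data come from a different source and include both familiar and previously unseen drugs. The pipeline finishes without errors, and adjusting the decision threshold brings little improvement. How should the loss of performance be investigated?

My best bet is that cross-validation was optimistic. Random splits of pairs put the same drugs in training and test folds, so a model can succeed by memorising which drugs are often flagged. Mismatched features and different label definitions come next. Changing the threshold cannot repair poor ranking.

Start by splitting the external results into pairs with two, one or no familiar drugs, reporting AUROC and precision-recall against prevalence, with intervals bootstrapped by drug. Good performance only on familiar drugs suggests memorisation, whereas failure even on those points towards features, labels or direct leakage.

1. Rebuild the validation. Hold out whole drugs, keep A+B and B+A together, and fit feature selection and tuning within folds. Recompute any features derived from adverse interaction edges without the test edges. Compare against a baseline using only each drug's training frequency of adverse labels. If it matches your original score, the biology is adding little.
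2. Pass identical pairs through both pipelines and confirm that the feature vectors match. Look for failed identifier mappings, salt forms, reordered columns and missing targets silently filled with zeros. Use one annotation release and the saved training scaler.
3. Compare labels for pairs present in both sources. Curated warnings and spontaneous reports measure different things, and unlisted pairs are not necessarily safe. If agreement is poor, restrict both to a shared endpoint and sample negatives consistently.
4. Check for a different population by stratifying on drug class, target count and mechanism. Target networks often miss pharmacokinetic interactions, so add CYP and transporter features if those dominate the errors.

If drug-held-out validation is also near chance, retrain a simpler regularised model with degree-corrected features, and limit claims to familiar drugs until it improves. If it holds up, concentrate on harmonising the sources. Either way, reserve an untouched external set for the final test, since the data used for this diagnosis are now development data.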